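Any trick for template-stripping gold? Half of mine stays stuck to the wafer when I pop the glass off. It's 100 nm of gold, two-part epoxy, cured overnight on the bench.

My best bet is that the epoxy is undercured or isn't gripping well. Many two-part epoxies are still weak after a night at room temperature, and some need heat. Weigh the components, mix thoroughly and give it the datasheet's heat cure, or try two hours at 60 to 80 °C for a general-purpose epoxy. Let it cool slowly. Clean the glass with solvent and then plasma or UV-ozone, and glue it on soon after evaporation, before the gold picks up contamination.

Look at a failed piece to see which interface let go. Bare glass means the glass needs better cleaning. Tacky or rubbery epoxy points to the mix or cure. Hard epoxy on the glass with no gold means dirty gold or gold that is holding the wafer too tightly. Round patches suggest bubbles, so degas or briefly centrifuge the mix and use a small drop that spreads just to the edges.

Stripping technique matters too. Use glass pieces about 1 cm square, and score all the way around each with a scalpel to cut the gold and any epoxy overflow. Then slide a razor under one corner and lever gently. Epoxy that reaches bare silicon bonds very strongly.

If it still sticks, try adhesive tape on a spare area of gold, which should lift easily. If it doesn't, check that nobody's standard recipe added chromium or titanium underneath. Also keep the wafer's native oxide and avoid heating during deposition, because gold mixes with bare silicon. Sputtered films can grip harder than evaporated ones, so evaporate if you can.

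For a stubborn process, treat the wafer with a fluorinated silane vapour before depositing the gold, or switch to a UV-curing adhesive such as Norland 61, which removes the mixing step. A heat-cured epoxy such as EPO-TEK 377 is better if the chips will go into solvents. Store them unstripped and pop each one just before use.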